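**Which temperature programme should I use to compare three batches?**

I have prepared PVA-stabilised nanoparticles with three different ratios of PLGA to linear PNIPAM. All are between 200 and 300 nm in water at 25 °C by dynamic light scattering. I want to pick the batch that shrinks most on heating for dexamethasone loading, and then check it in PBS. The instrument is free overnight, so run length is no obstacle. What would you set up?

**Best answer**

Most people would fill the night with small steps and long holds. That could make all three batches look inert. With uncrosslinked PNIPAM, hot size depends on the speed of heating through roughly 32–35 °C. A batch that loses about half its diameter in a jump may lose under a tenth on a slow climb, and extra waiting in water is unlikely to close the gap.

Rank them with jumps instead.

1. Dilute all batches to the same concentration in water. Take five readings at 25 °C, about 10 seconds apart. Check the volume distributions for peaks around 10–25 nm, which suggest free polymer.
2. **Go straight to 60 °C at about 10 °C/min or faster, using the same rate for every batch.** This matters most. Record the rate the liquid really achieves.
3. Allow about 30 seconds, longer if readings in water drift, and take five more.
4. Cool to 25 °C, confirm that the original distribution returns, and repeat for three to five cycles.
5. Calculate 100 × (1 − hot diameter/cold diameter). Quote it with the rate, distribution weighting, medium and time since heating.
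6. Find the transition separately, with 1 °C steps from 30 to 36 °C, followed by 38, 40 and 60 °C. Expect a larger final diameter. The effective rate is step size divided by total ramping, holding and reading time.
7. If the programmes disagree, run continuous ramps from 0.1 °C/min to your maximum, resetting at 25 °C each time. Fit hot diameter = a − b·log₁₀(rate). This relationship rests on thin evidence, so check it against your own points.

In PBS, read promptly and run a water control. Hot PNIPAM can aggregate in salt for hours, and precipitates may need prolonged cold storage to redissolve. Whether PVA protects blends like yours is not established, so watch for upward drift.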